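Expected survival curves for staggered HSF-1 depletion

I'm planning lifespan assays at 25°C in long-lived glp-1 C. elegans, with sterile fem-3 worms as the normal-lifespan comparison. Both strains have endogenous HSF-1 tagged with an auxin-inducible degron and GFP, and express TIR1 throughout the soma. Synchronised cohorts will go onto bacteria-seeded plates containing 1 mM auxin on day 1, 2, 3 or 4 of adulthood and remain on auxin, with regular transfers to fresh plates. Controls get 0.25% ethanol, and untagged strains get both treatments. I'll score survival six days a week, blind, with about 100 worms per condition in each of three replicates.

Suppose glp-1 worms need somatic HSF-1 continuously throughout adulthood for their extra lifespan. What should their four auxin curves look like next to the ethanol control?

All four auxin curves should fall well to the left of the glp-1 ethanol control, losing most or all of the longevity advantage. They should lie fairly close together, with later starts perhaps surviving slightly longer.

A continuous requirement means that early HSF-1 activity cannot bank the benefit. Even the day 4 cohort spends most of its adult life depleted, and gains only three more days of HSF-1 than the day 1 cohort.

A late start could look falsely harmless if degradation failed with age, but it would have to fail substantially by day 4. These worms are still feeding and early in a life of roughly two to three weeks, auxin-induced degradation works in adults within hours, and fresh plates maintain exposure. That is unlikely to change the pattern.

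Depletion will probably shorten fem-3 survival too, so the glp-1 curves may drop below the fem-3 ethanol curve. The loss of extra lifespan will show as a narrowed or closed gap between the two strains at each matched auxin start.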